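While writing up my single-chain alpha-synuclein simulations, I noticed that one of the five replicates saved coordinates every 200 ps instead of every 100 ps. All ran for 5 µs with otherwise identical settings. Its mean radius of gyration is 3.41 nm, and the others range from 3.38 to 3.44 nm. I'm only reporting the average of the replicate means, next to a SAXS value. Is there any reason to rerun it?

No, there is no reason to rerun it. The saving interval only changes how often coordinates are recorded, and that replicate still has 25,000 frames over the same 5 µs. The radius of gyration decorrelates slowly enough that the extra frames would add almost no information, and 3.41 nm sits within the range of the others.

Average the five means with equal weight and report the standard error across replicates next to the SAXS value. In the methods, you can simply write, "Coordinates were saved every 100 ps (200 ps for one replicate)."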